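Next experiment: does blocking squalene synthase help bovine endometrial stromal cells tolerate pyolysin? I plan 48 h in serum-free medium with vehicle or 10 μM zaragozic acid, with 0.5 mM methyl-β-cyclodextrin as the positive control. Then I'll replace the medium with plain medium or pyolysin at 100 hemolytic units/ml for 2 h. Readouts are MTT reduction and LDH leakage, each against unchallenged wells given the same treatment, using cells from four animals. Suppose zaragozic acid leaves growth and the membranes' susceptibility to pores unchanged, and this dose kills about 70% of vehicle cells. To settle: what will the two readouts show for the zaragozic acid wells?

Pyolysin binds accessible membrane cholesterol and assembles into large pores. Damaged cells release LDH and lose the ability to reduce MTT, so protection would appear as more MTT signal and less leakage. Zaragozic acid inhibits sterol synthesis, but it can only make cells more tolerant if that changes their response to the toxin, and here susceptibility is unchanged.

Could leftover drug neutralize pyolysin and mimic protection? The treatment medium comes off before the toxin goes on. Leaving roughly 1 to 5% behind would give only about 0.1 to 0.5 μM zaragozic acid, with no particular reason to expect it to bind the toxin, so this is an unlikely source of rescue.

The zaragozic acid wells should therefore look like the vehicle wells. MTT reduction will fall to roughly 30% of their own unchallenged controls, and LDH leakage will rise by about as much as with vehicle, in keeping with around 70% killing. Methyl-β-cyclodextrin, which extracts cholesterol, should preserve MTT signal and limit leakage, confirming that the assay can detect protection.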